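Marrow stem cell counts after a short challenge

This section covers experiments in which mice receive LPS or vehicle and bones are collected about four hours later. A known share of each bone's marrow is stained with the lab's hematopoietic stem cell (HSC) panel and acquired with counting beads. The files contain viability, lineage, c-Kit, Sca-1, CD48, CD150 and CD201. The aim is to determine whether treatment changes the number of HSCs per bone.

1. Define HSCs in every sample as viable Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ singlets. This population stays about the same size four hours after LPS.
2. Never make CD201 a condition for inclusion here, either beside Sca-1 or as its replacement. LPS suppresses CD201 transcript and surface protein, so dimmed cells would be scored as lost. This choice affects the answer most.
3. Multiply HSC events by beads added, then divide by bead events and by the share of marrow stained. Absolute counts avoid distortion when other cells leave the marrow.
4. List CD201 intensity, percentage positive and both subset counts as additional outcomes, using a fluorescence-minus-one threshold. Opposite changes in the subsets under a constant total signal a phenotype shift.
5. Compare Sca-1 and c-Kit brightness between groups. If brightness and totals both change, repeat the count without Sca-1, because progenitors may have acquired it.
6. Run a preliminary time course for new conditions. The basis for step 1 is thin and confined to C57BL/6 mice four hours after 35 μg intraperitoneally.
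7. Call the counts phenotypic, because only transplantation establishes function.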